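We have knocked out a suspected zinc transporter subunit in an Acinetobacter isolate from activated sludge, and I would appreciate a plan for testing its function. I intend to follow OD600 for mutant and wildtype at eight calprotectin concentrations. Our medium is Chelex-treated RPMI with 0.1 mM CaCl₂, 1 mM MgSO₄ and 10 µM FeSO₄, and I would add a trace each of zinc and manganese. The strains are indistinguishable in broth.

Keeping both metals scarce is the natural choice, but calprotectin binds both. Wildtype then becomes short of manganese, which its zinc transporter cannot fix, and may grow as badly as the mutant.

Build your principal dose series on 25 µM final MnCl₂, omitting zinc. A top dose of 400 µg/mL can capture only about 17 µM manganese.

Mix medium 4:1 with calprotectin in 20 mM Tris (pH 7.5), 100 mM NaCl, 10 mM β-mercaptoethanol and 3 mM CaCl₂. Precondition overnight cultures at 1:20 in unsupplemented Chelex-treated RPMI for an hour, then seed at 1:50. Add comparison rows with 25 µM zinc, both metals, and neither.

Examine the curves and normalize the 10–12 hour readings to matching calprotectin-free wells. Expect an uptake mutant to fall behind with manganese alone and recover with zinc. You need both observations, because zinc also blocks calprotectin's manganese binding. Follow up with TPEN in rich medium and complementation.

Reports from other groups are mixed, so use a trial plate to check that your isolate tolerates the manganese and that it improves separation.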